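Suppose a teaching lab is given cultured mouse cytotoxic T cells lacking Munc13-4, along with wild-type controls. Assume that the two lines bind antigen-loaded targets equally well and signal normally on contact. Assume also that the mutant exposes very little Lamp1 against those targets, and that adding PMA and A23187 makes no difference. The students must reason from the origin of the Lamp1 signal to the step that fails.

Account for contact first. Lamp1 surfaces after a cell binds, signals, delivers granules and fuses them. PMA and A23187 supply no LFA-1 engagement, so poor binding can also survive drug treatment. Labs differ in how much release the drugs give alone, so check an unexplained mutant with drugs alone and drugs plus targets.

Here, binding and signalling are normal, which leaves the granule steps. Munc13-4 is an established requirement for making docked granules ready to fuse, and the drugs cannot replace it. Read the failed rescue as a fusion defect.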